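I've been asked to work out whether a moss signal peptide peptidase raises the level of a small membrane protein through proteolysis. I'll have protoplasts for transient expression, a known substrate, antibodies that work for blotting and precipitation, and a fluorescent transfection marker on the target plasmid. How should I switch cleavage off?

Uneven transfection needn't trouble me, since I can normalize to the marker. The harder part is that I'll be inferring a function's importance from damage meant to remove it. Whatever else the damage takes gets charged to the same account. Stripping lipids from brain tissue nearly erases MRI contrast, but also swells the tissue and can remove iron, so lipids probably receive too much credit.

My reflex would be to mutate the catalytic aspartates. Yet in the related protease SPPL2c, both also help bind and protect an uncleaved partner. If that holds in moss, which is only a suspicion, both mutants would falsely implicate cleavage.

So alongside them I'll make several PAL-motif substitutions, leaving the aspartates intact, and keep one that expresses and localizes normally but cannot cut the known substrate. I'll measure target level and co-precipitation for every construct. If any inactive mutant still raises the target, cleavage is unnecessary. If all fail but still bind, I'll favour proteolysis.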